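Sialic acids cap the sugar chains of antitrypsin, and analysts remove them to simplify spectra. In one variant, this also erases the boost that a deeper sugar gives to enzyme binding. That sugar probably acts through the caps, so the tidier sample understates its influence.

Beads coated with a malaria surface protein mislead in the same direction. Immune cells need far more antibody to engulf them than to engulf live parasites, possibly because the crowded native coat holds antibody better. We remind users that simplifying a sample can remove support for the very interaction being measured.

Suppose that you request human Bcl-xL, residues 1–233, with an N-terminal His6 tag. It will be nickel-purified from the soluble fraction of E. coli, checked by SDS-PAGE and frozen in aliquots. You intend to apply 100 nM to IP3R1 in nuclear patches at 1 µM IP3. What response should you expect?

Here the bacteria may do the trimming for you. Soluble Bcl-xL can lose part of its membrane anchor, reportedly after residue 218, while keeping its tag and looking normal on a gel. Like the sugar caps or the parasite's coat, the anchor may provide contacts or positioning. Intact protein should lower channel opening, but a clipped batch may do nothing and suggest that there is no regulation.

Bcl-xL depends on its anchor to inhibit IP3R1, and purified Bcl-2's tolerance of truncation offers no reassurance. Order intact mass analysis with your preparation. If the tail is missing, ask for purification from inclusion bodies or cell-free synthesis with nanodiscs. Good folding does not certify activity, so before patching, confirm that roughly 20 nM halves dye release from liposomes exposed to 100 nM Bax and 20 nM cBid.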